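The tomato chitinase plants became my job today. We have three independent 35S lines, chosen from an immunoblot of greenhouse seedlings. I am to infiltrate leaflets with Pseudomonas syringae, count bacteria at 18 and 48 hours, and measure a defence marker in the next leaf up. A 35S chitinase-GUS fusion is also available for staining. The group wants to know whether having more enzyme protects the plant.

The seedling blot tells me which lines express, but I need to know how much enzyme they contain during infection. Output from 35S can drop, stay level or climb within about a day in infiltrated leaves. Wild type may also induce its own chitinase enough to catch up. Evidence for a drop is thin, and nobody knows why labs get different answers, so I have to find out in these tomatoes.

1. Most importantly, I will harvest the infiltrated leaflets at 18 and 48 hours, splitting each between bacterial counts and expression assays. Any earlier phenotype will need its own harvest, because I cannot say when a change might begin.
2. I will collect untreated baseline samples and time-matched mock and infected samples from wild type and all three lines. Upper leaves get separate assays, since they may behave differently.
3. I will quantify both RNA and protein, because synthesis and turnover could each shift. My assays must detect native and transgenic products together. I will confirm that my references stay stable during infection, and will not normalise to another 35S reporter.
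4. For each line and time, I will calculate two ratios. Retention is infected transgenic divided by mock transgenic, and shows what infection did to the level. Overexpression is infected transgenic divided by infected wild type, and shows whether the plants I am comparing really differ.
5. If I stain the fusion, I will score midvein, secondary veins and mesophyll separately from 0 to 4. Cell density and vacuole size affect colour, so comparisons stay within a tissue. Fluorometry will catch a decline that saturated stain could hide.

I will claim overexpression only where and when I have confirmed it. If the protein excess disappears, unchanged bacterial counts will leave the question of protection open.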